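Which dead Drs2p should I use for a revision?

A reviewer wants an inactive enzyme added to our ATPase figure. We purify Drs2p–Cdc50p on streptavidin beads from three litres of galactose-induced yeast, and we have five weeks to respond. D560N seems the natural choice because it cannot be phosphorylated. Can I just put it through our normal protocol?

**Best answer:** I would build E342Q. Although D560N looks conservative, yeast carrying it express far less Drs2p and Cdc50p, so your three litres may yield very little. Your reviewer could then argue that you merely lost a contaminating ATPase along with the complex. E342Q stalls dephosphorylation and gives wild-type quantities of both proteins, which answers that objection. There is no dependable fold figure for the D560N deficit. If you still want that mutant, compare small purifications from equal cultures, then divide three litres by the mutant-to-wild-type yield ratio.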